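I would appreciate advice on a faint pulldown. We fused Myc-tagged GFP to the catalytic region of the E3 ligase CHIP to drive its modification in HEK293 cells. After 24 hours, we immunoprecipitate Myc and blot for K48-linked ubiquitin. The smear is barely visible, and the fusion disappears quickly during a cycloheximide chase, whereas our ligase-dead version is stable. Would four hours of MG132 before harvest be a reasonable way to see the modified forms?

Yes, use MG132. The time to hold back is when a fused ZNF451 module is driving SUMO2/3 modification. Proteasome inhibition can reduce that signal, probably by exhausting free SUMO2/3, although findings are inconsistent and need checking with each fusion. That module also needs both SUMO-interacting motifs mutated to serve as an inactive control, as one mutation can leave activity.

Your ligase attaches ubiquitin and does not draw on the SUMO pool. K48 chains send proteins to the proteasome, and your chase suggests that you are losing the very molecules you want to detect.

1. Treat the active and ligase-dead fusions with 10 µM MG132 or vehicle for four hours.
2. Lyse in hot SDS to release binding partners, then dilute into Triton buffer containing N-ethylmaleimide and protease inhibitors.
3. Capture Myc and blot for Myc and K48-linked ubiquitin.
4. Compare the ubiquitin signal divided by the Myc signal across lanes.

Expect a stronger smear on the treated active fusion, and keep the treatment once the vehicle comparison confirms the gain.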